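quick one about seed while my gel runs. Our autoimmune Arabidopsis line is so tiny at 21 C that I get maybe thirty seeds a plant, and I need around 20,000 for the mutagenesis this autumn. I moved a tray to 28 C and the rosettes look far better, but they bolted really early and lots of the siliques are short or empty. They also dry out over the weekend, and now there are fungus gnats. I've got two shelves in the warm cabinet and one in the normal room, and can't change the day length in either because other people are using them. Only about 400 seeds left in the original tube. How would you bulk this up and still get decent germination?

I'd keep bulking warm, but try 24 to 26 C, since 28 C is probably costing you fertility and weekend drought makes it worse. At even 300 seeds a plant, you need only about 70 plants.

1. Sow about 120 seeds, keeping the rest in reserve, and stratify for three days at 4 C.
2. Fill both warm shelves, one plant per 6 to 7 cm pot. If the cabinet must stay at 28 C, look for a cooler spot with a thermometer.
3. At bolting, move a third to the normal room. Autoimmunity may return, but the larger plants may set better seed. Compare new siliques after ten days and move the rest to whichever wins. Try this now with your existing tray.
4. Use capillary matting with a reservoir over weekends, and let the surface dry during the week. Treat gnats with Bti or Steinernema feltiae, plus sticky traps.
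5. Harvest when siliques are brown, dry for two weeks, and store with desiccant. About 400 mg is 20,000 seeds, but aim for 600 mg.
6. Test 100 stratified seeds, looking for about 90% germination, and confirm that they're still dwarf at 21 C.

Harvest unusually vigorous plants separately, because stray wild type would look like suppressors in your screen. If you fall short, mutagenize in two batches.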